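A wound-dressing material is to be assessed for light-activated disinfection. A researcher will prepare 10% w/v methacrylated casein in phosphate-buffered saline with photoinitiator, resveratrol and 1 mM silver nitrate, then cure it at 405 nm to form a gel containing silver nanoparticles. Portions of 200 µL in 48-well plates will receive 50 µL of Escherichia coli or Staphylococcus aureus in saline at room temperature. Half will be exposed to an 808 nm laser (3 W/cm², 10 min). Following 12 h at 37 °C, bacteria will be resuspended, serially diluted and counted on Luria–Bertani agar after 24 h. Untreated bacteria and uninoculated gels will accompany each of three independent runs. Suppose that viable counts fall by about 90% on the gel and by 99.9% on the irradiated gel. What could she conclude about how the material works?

I picture a bacterium landing on this gel in a thin layer of saline. It starts meeting silver and resveratrol, perhaps spends ten minutes under the laser, and then stays there for twelve hours before anyone counts it.

Could the beam kill it without help from the material? The dose is large, at 1,800 J/cm², but these bacteria absorb very little at 808 nm, and so does water. A few millimetres of liquid takes up roughly half a percent of the light, or about 15 mW here. Over ten minutes, that would warm 250 µL by less than about 10 °C even with no heat loss. Starting from room temperature, the cell stays comfortable, whereas rapid killing needs roughly 50 °C or more. I can't see the laser alone supplying an extra hundredfold kill. Silver particles absorb mainly in the blue, but if larger particles and aggregates captured even a tenth of the beam, they would deliver about 0.3 W, enough to heat this small gel by tens of degrees.

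Then I wonder when the cell actually dies. Heat could kill it during exposure, or damage its membrane and speed silver release so that it succumbs overnight. The long wait merges these routes. That limits how finely I can describe the mechanism, but either way the light is acting through the material. The irradiated and dark gels share the same wait and recovery, so those steps alone are unlikely to create a hundredfold gap.

She could conclude that the gel is antibacterial by itself, reducing counts by about one log, and that near-infrared light adds about two more. The likeliest explanation is silver release, possibly helped by resveratrol, combined with photothermal heating by the nanoparticles. Recording the gel temperature and including a silver-free gel would firm up that attribution, while plating immediately after irradiation would show how much killing is immediate.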